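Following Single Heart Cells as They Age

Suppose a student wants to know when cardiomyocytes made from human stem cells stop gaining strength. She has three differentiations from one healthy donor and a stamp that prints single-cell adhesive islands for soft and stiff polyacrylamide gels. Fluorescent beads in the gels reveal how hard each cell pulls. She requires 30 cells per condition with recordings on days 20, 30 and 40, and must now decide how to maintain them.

Keep the cells in lactate purification medium until the last recording. This consists of glucose-free RPMI 1640, glutamine, B27 containing insulin, and 4 mM sodium DL-lactate. Introduce it around day 12 and allow four days for purification. Replate in it around day 17, including 5 µM Y-27632 and 5% KnockOut Serum Replacement for the first 24 hours only, and renew it every second day.

It is tempting to regard purification as starvation from which cells must recover. Restoring glucose does yield larger, more forceful cells on day 20, and is adequate for a single measurement then. Over the following weeks, however, these cells weaken and die earlier, especially on stiff gels. Lactate-fed cells tend to hold their force or gain modestly.

Losses remain heavy, so the student should begin with about 90 cells on soft gels and more on stiff ones. She should report retention beside each cell's force relative to day 20.

Laboratories disagree on the benefit. Verify it locally by running both media to day 40 on both gels.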